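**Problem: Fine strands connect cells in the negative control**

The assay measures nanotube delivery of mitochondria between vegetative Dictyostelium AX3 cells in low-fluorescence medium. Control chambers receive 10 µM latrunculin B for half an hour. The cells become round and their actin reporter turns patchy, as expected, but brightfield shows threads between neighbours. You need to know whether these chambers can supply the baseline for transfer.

Do not use them as the baseline. The threads are probably nanotubes, which become roughly 25 times as frequent when Dictyostelium receives this treatment. Microtubules may hold them up after F-actin is lost. They can contain mitochondria, so subtracting these chambers could hide real transfer.

Switch the control to 50 µM cytochalasin D. That dose rests on limited work in HL5, so validate it in your medium:

1. Set up chambers with vehicle, cytochalasin D, 10 µM latrunculin B, and the two drugs combined, all at the same DMSO concentration.
2. Incubate for 20–60 minutes at 22 °C, then collect z-stacks without washing or fixing.
3. Count bridges raised above the surface across about 1,000 cells per condition, using brightfield as well as fluorescence.
4. Look for many bridges with latrunculin alone and virtually none wherever cytochalasin is present. Otherwise, revise the dose or timing.

Once this passes, calculate vehicle transfer minus cytochalasin transfer. Label it cytochalasin-sensitive, because crawling and engulfment may also suffer, and confirm the route with time-lapse imaging.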